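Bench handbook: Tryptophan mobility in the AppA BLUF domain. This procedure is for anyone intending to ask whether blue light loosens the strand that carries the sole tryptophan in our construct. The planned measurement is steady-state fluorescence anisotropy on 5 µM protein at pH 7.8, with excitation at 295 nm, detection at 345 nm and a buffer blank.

This domain emits substantially at these wavelengths even without tryptophan, so buffer-corrected anisotropy mixes signals.

1. Measure a matched tryptophan-free variant first, because it reveals the background's share. Proceed normally if that is negligible.
2. Otherwise repurify both proteins and remeasure, since contamination is one possible source.
3. If background persists, substitute 7-azatryptophan at the site, exciting at 310 nm and detecting at 380 nm, because the unlabelled domain shows no band there.
4. Confirm that silence and normal light switching in your own preparations, then record the label's anisotropy.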